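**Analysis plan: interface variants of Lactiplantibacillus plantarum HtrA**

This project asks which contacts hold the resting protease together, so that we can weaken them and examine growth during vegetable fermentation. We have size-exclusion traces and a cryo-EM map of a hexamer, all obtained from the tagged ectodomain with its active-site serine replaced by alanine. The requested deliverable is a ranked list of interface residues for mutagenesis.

Ranking will wait until we know whether the wild type assembles. The inactivating substitution can produce hexamers from an otherwise monomeric ectodomain, so the mapped contacts may be absent at rest. This behavior is established for only one homolog and needs checking here. Refolded mutant will not serve as the control, because it still carries the substitution.

We will revert the construct and purify both proteins natively, retaining all peaks. Wild type must be full length on SDS-PAGE and cleave β-casein at 37°C, with each at 10 µM. Both proteins will undergo calibrated size exclusion without substrate at 10, 50 and 200 µM and pH 6 to 9, with peaks reinjected. Apparent mass over sequence mass will estimate subunit number, with light scattering deciding ambiguous cases.

If wild type is hexameric, we will rank residues by buried area and conservation. If it is trimeric, we will consider only candidate contacts within trimers. If it is monomeric, we will report no resting interface for the soluble ectodomain and treat the mapped contacts as hypotheses about substrate-bound or membrane-anchored enzyme. Without intact wild type, any ranking will be provisional.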